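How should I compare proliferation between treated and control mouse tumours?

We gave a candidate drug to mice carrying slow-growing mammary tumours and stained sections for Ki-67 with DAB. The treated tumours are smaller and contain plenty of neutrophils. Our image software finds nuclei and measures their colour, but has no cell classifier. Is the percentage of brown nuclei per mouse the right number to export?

The usual approach uses one threshold for brown, which also admits any neutrophils with faint nonspecific staining. If these score positive more often than tumour cells do, they raise the treated group's index and could hide a drug effect. Counting all positives per area retains the same unwanted cells.

Look at recognisable neutrophils first. If they are tan, proceed as follows.

1. Outline viable tumour and measure mean DAB at each nuclear centre.
2. On a scale where 0 is darkest and 255 lightest, provisionally call values below 70 strong.
3. Tune that limit on infiltrated sections so it rejects neutrophils but keeps convincingly labelled tumour nuclei. Apply it to both groups.
4. Compare strong nuclei per mm² of tumour, saving percentages and paler counts too, since some cycling cells stain lightly.

This reasoning is borrowed from canine mast cell tumours, and dark staining is not proof of tumour identity, so check against manual counts or double labelling. If your neutrophils are unstained, they dilute the percentage instead, and intensity grading offers less.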